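A step that removes unwanted material can also remove loosely held target.

Clumping Bacillus strains build thick films on seedling roots. Rinsing away stray bacteria shears off much of this growth, so colony counts make strong colonizers look ordinary beside strains that stay dispersed.

Likewise, some cells that migrate through a porous membrane later fall off its underside. If the well beneath is thrown out, they are never counted, and a treatment that loosens attachment can seem to block migration.

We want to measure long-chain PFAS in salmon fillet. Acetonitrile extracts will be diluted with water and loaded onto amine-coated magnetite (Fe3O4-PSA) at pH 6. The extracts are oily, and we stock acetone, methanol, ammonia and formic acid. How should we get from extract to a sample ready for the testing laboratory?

Washing oil off loaded particles would make recovery depend on attachment, and whatever lets go would be missed.

- The particles match the root and membrane.
- The PFAS match the loosely attached cells.
- A solvent wash matches the rinse and discarded well.

Contaminated fish could then appear clean.

Gentler rinsing is no assured cure here. In milk analysis, plain acetone elutes these PFAS in 30 seconds, although anion-exchange cartridges hold them through organic washes. Suspect the same with salmon. Freeze and filter the extract before loading, then elute with 2 mL of acetone. Measure all fractions of a spiked control, adding labelled standards after elution. If acetone holds the spike, ship that fraction in fluoropolymer-free packaging.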